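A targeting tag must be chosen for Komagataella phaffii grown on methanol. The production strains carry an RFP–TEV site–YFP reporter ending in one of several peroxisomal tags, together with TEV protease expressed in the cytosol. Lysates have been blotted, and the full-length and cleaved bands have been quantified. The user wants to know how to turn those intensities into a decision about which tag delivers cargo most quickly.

Do not choose from the bands, even if they look alike. Peroxisomes take up folded proteins with bound partners, so protease can probably enter with the reporter and cleave it there. Successful import then looks like failure, and faster lysis cannot help.

To fix this, follow RFP, which remains in the compartment where it was released. Collect unsaturated confocal images of live cells with fixed settings. Define peroxisomes by YFP, subtract background, and calculate B as mean RFP inside them over mean RFP in the cytosol.

Next, measure v, their share of cell volume, as mean peroxisome volume times number per unit cell volume. Methanol greatly enlarges this compartment, so the value of 0.0085 for glucose-grown baker's yeast does not apply. The approximate fraction imported before cutting is f = Bv/(Bv + 1 − v). Choose the highest f at a shared protease level that leaves both pools measurable.

Protease entry is inferred, so treat it as unproven in this species. Verify that RFP is punctate without protease and diffuse without a tag.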